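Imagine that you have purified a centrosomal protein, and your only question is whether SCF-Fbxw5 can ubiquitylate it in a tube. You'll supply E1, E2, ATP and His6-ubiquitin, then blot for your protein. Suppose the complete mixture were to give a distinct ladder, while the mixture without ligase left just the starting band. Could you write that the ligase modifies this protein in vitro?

Yes, you could. Think about when the choice of ubiquitin misleads us. With His6-ubiquitin, this ligase modifies MCAK only weakly, although it works much faster with the untagged protein. So we reach for untagged before ordering substrates from best to worst, or giving up on a faint one.

Here you have a distinct, ligase-dependent product and a yes-or-no question. Even if the reaction could have run faster, that product is real. Accept the positive, and write that your protein can be modified in vitro.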